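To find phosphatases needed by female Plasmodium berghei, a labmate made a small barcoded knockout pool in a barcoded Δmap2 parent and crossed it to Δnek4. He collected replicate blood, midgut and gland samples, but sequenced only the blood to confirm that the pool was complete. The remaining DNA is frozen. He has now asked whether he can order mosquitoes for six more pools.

Sequence the frozen midgut and gland DNA first, and work out each sample's background share: Δmap2 reads divided by Δmap2 plus target reads. Two barcodes per mutant should give one half throughout. Good blood counts cannot reveal a cost that appears after fertilization, and Δmap2 is liable to give low, widely scattered shares at both mosquito stages. If he sees that against his blood replicates, he should change the parent without assuming that sequencing failed. Δhap2 is the better starting choice, though the evidence is sparse enough that it needs its own pilot through to glands.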